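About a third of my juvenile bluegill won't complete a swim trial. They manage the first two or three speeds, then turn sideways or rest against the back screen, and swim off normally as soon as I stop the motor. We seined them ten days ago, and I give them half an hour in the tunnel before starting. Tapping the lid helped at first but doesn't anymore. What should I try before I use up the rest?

Try a much longer settling period first. Fish that quit early and swim off normally are probably refusing rather than tiring, and half an hour is short for recently caught bluegill. Load them the evening before, or allow at least two to four hours, with aerated water at holding temperature flowing at about half a body length per second. Fast them for 24 hours and transfer them in a cup of water.

Next, make the front the most attractive place to be. Cover the upstream half with black plastic, light the back screen and watch from behind a blind. Drop the tapping, since they've habituated to it. When one settles on the screen, briefly cut or reverse the flow, then bring it back up to speed. Use a fixed endpoint, such as failing to resume after three attempts.

If they quit at about the same speed each time, suspect the gait change. Bluegill use their pectoral fins at low speeds and switch to the tail as flow rises, and an abrupt increase can turn them sideways. Use steps of about half a body length per second, each eased in over 30 to 60 seconds. Also check with dye for a slack patch by the screen, and adjust the flow straightener if you find one.

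Try the longer settling, cover and gentler ramps together on six previous refusers after two or three days' rest, which spares your untested fish. If five complete, fix that protocol for the rest and keep the earlier results separate. If they still refuse, or aren't all feeding eagerly, give them another two weeks in holding and check for fin damage or fungus from the seine.

Expect a few refusers regardless. Set an exclusion rule beforehand, report their number and sizes, and don't count their quitting speeds as fatigue. If it stays near a third, consider startle sprints for performance or a chase protocol for maximum metabolic rate.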